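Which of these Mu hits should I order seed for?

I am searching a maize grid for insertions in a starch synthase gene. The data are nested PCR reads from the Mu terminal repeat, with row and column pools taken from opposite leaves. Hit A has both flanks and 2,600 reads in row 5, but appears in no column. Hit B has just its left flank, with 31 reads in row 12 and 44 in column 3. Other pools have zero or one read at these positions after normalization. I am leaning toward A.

Best answer: Order B, from the plant at row 12, column 3. Junctions amplify so unequally that real insertions often have low counts or a missing flank, however deeply you sequence. Each junction does perform similarly across pools, so sum whichever ends you have and ask whether the site beats background in exactly one row and one column. B does, which places it in two opposite leaves. A amplifies well yet appears on only one axis, so it is probably somatic. Genotype B's seedlings to confirm that it is inherited.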